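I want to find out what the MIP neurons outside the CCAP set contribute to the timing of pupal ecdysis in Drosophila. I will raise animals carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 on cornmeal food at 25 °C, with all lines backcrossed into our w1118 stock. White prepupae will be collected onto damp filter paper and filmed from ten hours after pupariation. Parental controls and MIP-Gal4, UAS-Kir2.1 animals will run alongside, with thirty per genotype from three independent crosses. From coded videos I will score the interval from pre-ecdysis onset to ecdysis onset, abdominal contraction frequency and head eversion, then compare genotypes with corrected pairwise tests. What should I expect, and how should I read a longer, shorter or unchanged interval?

Head eversion should come around twelve hours after pupariation, so filming from ten ought to catch pre-ecdysis even in somewhat early animals. Backcrossing and parental controls cover background and insertion effects, and coding the videos covers my own bias. Silencing all MIP neurons may disrupt ecdysis badly, since that includes CCAP cells. With those spared, I expect most animals to evert their heads, perhaps with altered timing, though I can't confidently predict the direction.

For a real contribution to appear, though, MIP-Gal4 has to drive Kir2.1 in MIP neurons outside the CCAP set at this stage, and Gal80 has to protect the CCAP cells without reaching the others. So far I am taking both from the names of the lines. If the driver labels few of those other neurons in prepupae, I would get a clean rescue and wrongly conclude that they do nothing. If Gal80 is too weak, leftover silencing of CCAP cells could pass for a new function. The group without Gal80 can't settle this, because its phenotype could come entirely from the shared cells.

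With the right cells silenced, a longer interval than in both parental controls would suggest that they promote the switch to ecdysis, and a shorter one that they hold it back. A delay accompanied by slow contractions or failed eversion could instead be a motor defect. An unchanged interval would mean only that I detect no requirement under chronic silencing, which leaves room for compensation.

Before filming, I'll put UAS-GFP under MIP-Gal4 with and without CCAP-Gal80 and stain ten-hour prepupal nervous systems for MIP and CCAP. If Gal80 removes GFP from the CCAP cells while the other MIP-positive neurons keep it, I'll run the experiment as designed and limit my conclusions to those neurons. Otherwise, the faulty line needs replacing first.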